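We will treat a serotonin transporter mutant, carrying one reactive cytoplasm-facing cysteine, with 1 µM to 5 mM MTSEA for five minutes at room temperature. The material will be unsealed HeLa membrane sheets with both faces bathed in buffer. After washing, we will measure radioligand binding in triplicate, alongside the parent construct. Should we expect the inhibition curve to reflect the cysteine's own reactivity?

Review: A target on the inner face of a membrane raises the question of delivery, because an agent looks weak wherever it is kept from its target. Antibiotics can seem inactive against biofilm in implanted catheter tubes, probably because tissue plugs the interior. Likewise, in poorly permeabilized cells even millimolar MTSEA inhibits only partly, and detergent must be titrated before the effect means anything.

That requires a closed compartment, however, and these sheets enclose nothing. The cytoplasmic face already meets the full applied concentration, so yes, the curve should report on the cysteine. Proceed without detergent. Normalize to untreated sheets, compare with the parent, and calculate k = ln(2)/(t × IC50), using 300 seconds and a molar IC50.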